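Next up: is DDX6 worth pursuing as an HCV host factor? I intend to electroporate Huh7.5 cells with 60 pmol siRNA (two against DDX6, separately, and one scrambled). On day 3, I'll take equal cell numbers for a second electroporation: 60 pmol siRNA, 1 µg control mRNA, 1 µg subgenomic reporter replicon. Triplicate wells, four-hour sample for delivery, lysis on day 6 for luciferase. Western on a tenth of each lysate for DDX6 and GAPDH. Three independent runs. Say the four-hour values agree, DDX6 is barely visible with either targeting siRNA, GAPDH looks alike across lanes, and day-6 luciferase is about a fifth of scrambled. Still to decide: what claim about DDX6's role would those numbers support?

Let's start with what makes the light. At four hours, luciferase mainly reflects translation of the RNA we delivered. By day 6, that input has largely decayed, so the signal depends on replicon amplification and on how many cells remain.

Could knockdown simply leave us with fewer cells? We would need about fivefold fewer to explain the result. We reset cell numbers on day 3, and we blot a fixed tenth of each lysate, so GAPDH tracks the material harvested per well. If DDX6 were irrelevant to HCV and merely affected growth, GAPDH would fall along with luciferase. An unsaturated blot might miss a modest difference, but hardly a fivefold one.

Could we have poorer delivery or an off-target effect? Matching four-hour values argue against impaired delivery or initial translation, and two separate siRNAs giving the same result make a sequence-specific accident unlikely.

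So we can claim that DDX6 is needed for efficient HCV subgenomic replication in Huh7.5 cells, with depletion reducing reporter output by about 80%, and it is worth pursuing. We haven't shown direct action, separated RNA synthesis from stability or later translation, or tested entry and assembly. Next we would try siRNA-resistant rescue and measure replicon RNA.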